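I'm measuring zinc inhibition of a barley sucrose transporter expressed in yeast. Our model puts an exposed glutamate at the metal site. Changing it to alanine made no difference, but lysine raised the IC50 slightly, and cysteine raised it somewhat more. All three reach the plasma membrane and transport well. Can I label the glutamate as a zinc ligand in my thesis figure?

Label it as doubtful, since zinc inhibits normally without that side chain. Your other mutants cannot rescue the assignment, because lysine can act from a distance and cysteine can create a contact the native protein lacks. Some sites do tolerate losing a ligand, and experience varies between labs, so check directly. Revisit the modelled geometry, change other nearby candidates to alanine, and titrate them beside wild type. Look for a zinc-bound structure and measure the glutamate's distance to the metal before you draw that bond.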